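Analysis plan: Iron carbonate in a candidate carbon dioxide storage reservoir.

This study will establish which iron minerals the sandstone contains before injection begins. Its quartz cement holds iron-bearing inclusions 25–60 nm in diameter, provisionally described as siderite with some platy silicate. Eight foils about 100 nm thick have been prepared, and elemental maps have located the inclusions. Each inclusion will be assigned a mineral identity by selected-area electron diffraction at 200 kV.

Only patterns recorded after beam amorphization of the cement will be indexed. Crystalline quartz would overwhelm the inclusions and generate double diffraction that survives subtraction of its known reflections.

Quartz disorders faster than siderite and greenalite in chert, but the evidence is informal, so expendable sandstone inclusions will be checked first. Should they fade equally fast, we will substitute low-dose nanobeam diffraction on inclusions reaching both surfaces.

Calibration, cement imaging and any valence measurements will precede this irreversible treatment. Following a baseline pattern, the entire selected area will receive normal imaging illumination, increased gradually as needed without fully focusing. Exposure will end when periodic patterns show sharp inclusion spots and a diffuse 4 Å halo in place of quartz. The dose will be logged.

Inclusions whose spots shift at constant tilt, or which develop new reflections, will be excluded as altered. Siderite assignments will rest on 3.59, 2.79, 2.35 and 1.73 Å, with consistent angles and X-ray spectra. Plates will qualify as greenalite only if edge-on patterns contain both 7.2 Å and the roughly 23 Å superlattice.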